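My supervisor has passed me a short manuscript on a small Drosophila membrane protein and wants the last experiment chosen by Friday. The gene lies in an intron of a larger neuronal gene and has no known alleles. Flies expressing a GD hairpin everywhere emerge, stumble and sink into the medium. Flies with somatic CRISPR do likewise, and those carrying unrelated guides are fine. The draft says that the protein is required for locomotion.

The intronic location catches my eye, because cutting there could disturb the host gene while the hairpin sickens flies for another reason. Stumbling is generic enough for two artifacts to match, and unrelated guides cannot exclude that.

I will make two sequenced germline nulls that spare host function and score trans-heterozygotes at the same temperature in inverted vials. If they stumble, I will attempt rescue. If they walk normally, I will run each reagent in null and wild-type backgrounds. Persistent stumbling means an artifact, while protection fits compensation, although deleting guide sites could also protect. Until then, “required” comes out.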